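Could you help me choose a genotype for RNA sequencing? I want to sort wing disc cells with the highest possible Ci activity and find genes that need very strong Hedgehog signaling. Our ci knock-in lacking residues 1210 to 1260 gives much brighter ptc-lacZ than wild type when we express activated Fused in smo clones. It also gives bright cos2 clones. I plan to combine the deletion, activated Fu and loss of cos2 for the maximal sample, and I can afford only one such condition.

Keep Cos2 in your maximal sample unless a pilot shows otherwise. Your deletion removes the Fu site S1230. Without Cos2, Fu strongly stimulates intact Ci but often inhibits variants missing a site cluster, even hyperactive ones. Combining all three could therefore lower activity and hide your high-threshold genes.

The evidence is limited, so image the deletion before sequencing, in smo and smo cos2 clones, each with and without activated Fu. Include dose-matched wild-type Ci, normalize ptc-lacZ to wild-type borders, and score anterior Engrailed, since the reporter can saturate. Sequence the strongest combination.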